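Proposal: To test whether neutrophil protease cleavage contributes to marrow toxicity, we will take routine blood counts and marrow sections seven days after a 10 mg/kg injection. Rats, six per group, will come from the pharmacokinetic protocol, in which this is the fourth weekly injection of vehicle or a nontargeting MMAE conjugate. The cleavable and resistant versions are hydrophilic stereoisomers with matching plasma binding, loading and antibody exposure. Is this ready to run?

Review: Unequal nonspecific uptake is the obvious objection, but the matched plasma binding answers it. I paused longer over the single reading after a short interval, since a response still developing can pass for none. A weakened bacteria-bursting enzyme, for instance, looks dead if recording stops during its lag. Cleavage injury seems to be cumulative, and a week after a first dose it could be missed entirely.

That error requires a short exposure history, and these rats won't have one. Seven days after the fourth weekly injection is day 29, which is an appropriate time to judge cleavage. Go ahead with the counts and sections as written.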